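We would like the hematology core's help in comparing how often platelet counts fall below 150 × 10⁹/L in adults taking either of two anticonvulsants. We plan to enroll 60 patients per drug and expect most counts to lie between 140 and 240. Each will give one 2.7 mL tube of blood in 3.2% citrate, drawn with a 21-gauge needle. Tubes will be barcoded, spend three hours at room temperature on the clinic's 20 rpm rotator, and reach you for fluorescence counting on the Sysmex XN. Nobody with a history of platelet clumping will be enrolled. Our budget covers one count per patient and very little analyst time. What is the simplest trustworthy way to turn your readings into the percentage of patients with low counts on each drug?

The obvious method is to correct for the anticoagulant and count the results below 150. A full tube holds nine parts blood to one part citrate, so the correction is 10/9. It matters here, because a true count of 160 would read 160 × 0.9 = 144 and be misclassified.

That correction is sufficient only if the platelets remain single and countable. A 21-gauge needle is suitable, barcoding guards against mix-ups, and fluorescence counting largely removes interference from red cell fragments. However, it cannot recover platelets that have joined aggregates.

The three hours in citrate are harder to dismiss. Citrate leaves enough free calcium for platelets to aggregate, and counts in it tend to drift downward on standing. Rotation prevents settling, but it also keeps platelets colliding, so it could increase the loss. Excluding patients with a history of clumping mainly removes known EDTA-dependent cases and does not prevent ordinary platelets from aggregating in citrate.

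Nor would identical handling necessarily cancel the error. With many counts near 150, a modest loss would move more patients across the threshold in whichever group sits closer to it. If either drug impairs aggregation, as valproate can, that group might also lose fewer platelets in the tube. The size of these effects is unknown, and one count per patient cannot reveal it. A larger correction factor would be a guess, while validating one would consume scarce analyst time.

The simplest trustworthy plan is therefore to replace the citrate tube with one K₂EDTA tube, inverted gently at collection and left off the rotator until mixing for analysis. Counts in EDTA are normally stable over three hours and need no dilution correction. For each drug, divide the number below 150 by the number with valid counts, multiply by 100, and report a Wilson 95% interval. With 60 patients per group, only large differences will be clear.

Confidence in this approach is high, whereas corrected citrate counts would probably overstate the frequency of low counts by an uncertain amount. The one precaution is to review a smear from any sample flagged for clumps before accepting its count.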